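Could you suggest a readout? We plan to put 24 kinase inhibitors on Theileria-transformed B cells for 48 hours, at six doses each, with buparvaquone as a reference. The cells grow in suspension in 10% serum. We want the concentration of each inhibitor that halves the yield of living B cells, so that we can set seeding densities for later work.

An infected line with buparvaquone beside it makes me ask whether one response is standing in for another. That causes trouble when the signal needs a further step that the effect of interest may never trigger. In an antiparasitic screen, for example, Theileria can dwindle while its host multiplies for days, so viability makes an active compound look inert.

Your quantity, however, is the yield of living host cells. Nothing lies between that and a viable count, and an inhibitor that leaves the count unchanged is a true negative for your purpose.

Use an ordinary viability method, such as counting cells that exclude trypan blue. Seed so that the vehicle wells are still growing at 48 hours, express each count relative to vehicle, and fit the dose-response curves. Report the halfway concentrations as inhibition of host growth.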